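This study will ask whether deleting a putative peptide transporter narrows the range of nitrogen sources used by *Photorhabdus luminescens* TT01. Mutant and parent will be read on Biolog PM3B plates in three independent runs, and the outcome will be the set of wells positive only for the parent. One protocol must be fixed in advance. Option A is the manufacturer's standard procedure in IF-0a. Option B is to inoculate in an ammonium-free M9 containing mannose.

**Choice.** We will use Option B. TT01 grows and respires poorly in IF-0a, whether through inhibition or a missing requirement. Under Option A, a usable substrate could look negative in both strains and conceal a real defect.

**Procedure.** The medium will contain 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄, 0.1 mM CaCl₂ (pH 6.8), 1× Dye A and 20 mM D-mannose. Cells from LB agar (48 hours, 28°C) will be adjusted to 85% transmittance, diluted 1:100 in medium, and read at 100 µL per well for 48 hours at 28°C.

**Preliminary check.** Each strain will be tested in both fluids with matched dye, density and 0.05% Casamino Acids, with and without 20 mM mannose. Failure in both will prompt checks of inoculum, viability and mannose use. Casamino Acids will be omitted from PM3B, where they would supply nitrogen to every well.

**Scoring.** Ammonium will not serve as a positive control, because the parent does not use inorganic nitrogen in these assays. We will report substrates that repeatably exceed the negative control for the parent alone.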